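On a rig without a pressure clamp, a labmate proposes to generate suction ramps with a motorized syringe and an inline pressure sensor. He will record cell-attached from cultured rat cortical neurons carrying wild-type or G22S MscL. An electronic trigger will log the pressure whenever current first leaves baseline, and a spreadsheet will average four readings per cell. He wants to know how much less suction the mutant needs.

Averaging the pressure at first current is standard, but it treats every opening as the same event. Whatever supplies the suction, the trigger will fire both for partial responses, which are clusters of small currents, and for full responses, which are bigger, steadier and cut off sharply on release. Over a range up to 150 mmHg, the variants have almost the same partial threshold, while their full thresholds are about 50 mmHg apart. His spreadsheet could thus understate the sensitivity of G22S, with no traces left to show why.

He should save complete current and pressure records. Before fixing the number of readings, he should follow a few patches per variant through about ten identical syringe cycles. Full responses often seem to emerge after partial ones, but the evidence for that order is slight, so he needs to see it on his own rig. If the variants separate only late, ten standardized cycles is a reasonable, though untried, working protocol.

He can keep the syringe. He should sort the traces blind, report cells that never respond fully, and compare per-cell full thresholds.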